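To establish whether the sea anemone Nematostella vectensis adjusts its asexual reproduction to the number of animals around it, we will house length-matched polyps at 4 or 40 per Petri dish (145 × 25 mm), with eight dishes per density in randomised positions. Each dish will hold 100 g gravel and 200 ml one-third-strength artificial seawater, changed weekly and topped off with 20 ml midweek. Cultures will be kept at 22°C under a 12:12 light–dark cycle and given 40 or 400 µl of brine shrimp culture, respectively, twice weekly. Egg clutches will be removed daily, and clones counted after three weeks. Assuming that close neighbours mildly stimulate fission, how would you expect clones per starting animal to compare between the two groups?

I first want to know whether the animals would experience these densities differently. Each dish has about 165 square centimetres of floor, so random placement puts nearest neighbours roughly 3 cm apart with four polyps and 1 cm apart with forty. With tentacles extended, the crowded animals should have close neighbours much more often.

Next I wonder about fouling, since ten times the animals and food share the same 200 ml. The shrimp concentration isn't given, but if 400 µl holds several hundred to a thousand nauplii, two feeds supply roughly 0.1 to 0.4 mg of nitrogen a week. If half becomes ammonia, that reaches roughly 0.3 to 1 mg per litre before the water change, with only a few percent in the toxic un-ionised form. Bacteria on the gravel may remove some. Nematostella is a hardy salt-marsh animal routinely kept in still water, and I would expect it to need considerably more to override its response to neighbours. An ammonia reading just before a change would check my estimate cheaply.

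I also wonder whether equal rations mean equal meals, because fission depends strongly on feeding and prey are ten times more concentrated in the crowded dishes. Those polyps will catch their food sooner. However, nauplii keep swimming for a day or more at this salinity, and in a shallow dish they should pass even four tentacle crowns repeatedly within hours. Most should be eaten in both groups, leaving similar intake per starting animal.

I therefore expect modestly more clones per starting animal at 40 per dish than at 4. Total clones per dish should be somewhat more than tenfold higher, with the excess over tenfold reflecting the neighbour effect. I would calculate new polyps divided by starting number for each dish. A single fission shifts that figure by 0.25 in a sparse dish, so the groups may overlap and a mild effect may not reach significance in three weeks, but the expected direction is upward.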